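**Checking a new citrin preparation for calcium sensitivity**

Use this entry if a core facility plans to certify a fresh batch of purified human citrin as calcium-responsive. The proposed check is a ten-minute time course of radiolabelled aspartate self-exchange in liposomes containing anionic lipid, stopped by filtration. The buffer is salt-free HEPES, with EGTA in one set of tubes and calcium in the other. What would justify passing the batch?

The usual check accepts higher uptake in calcium than in EGTA, but that comparison also changes total divalent cation. In these liposomes, unreplaced calcium removal can abolish exchange, and adding it back can revive even citrin with no sensor domain. Magnesium meets the same requirement. Whether cations act on vesicle stability, filter retention or substrate repulsion is unknown, and the procedure is the same regardless.

1. Clear residual calcium. One workable method is to treat buffers with Chelex 100 at 3 g/L before any magnesium goes in. Incubate the protein for 30 minutes with 50 mM EGTA and 50 mM EDTA, then desalt into detergent buffer with 5 mM EGTA. This cleanup alone does not prevent false activation.
2. Reconstitute with 5 mM EGTA and 3 mM MgCl₂.
3. Keep magnesium in every assay tube, which is the step that matters most. Use 20 mM HEPES, pH 7.4, 5 mM EGTA and about 1.5 mM free magnesium. The required level has not been established, so treat this as a first setting.
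4. Compare no added calcium with 1 mM free calcium, about 6 mM total. Calculate binding to EGTA so that free magnesium matches, and adjust both finished buffers to the same pH.
5. Run a sensor-free construct in both buffers. Truncation can lower activity, so confirm that it transports and compare it with itself. Any response it shows does not need the sensor.
6. Include a folded calcium-site mutant. Full activity argues against magnesium merely taking calcium's place at that site.

If calcium still stimulates, repeat with more magnesium, and certify sensor regulation only if the effect persists while the active truncation lacks it. If magnesium restores exchange and removes the calcium response, record the batch as transport-competent and make no claim of calcium regulation.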